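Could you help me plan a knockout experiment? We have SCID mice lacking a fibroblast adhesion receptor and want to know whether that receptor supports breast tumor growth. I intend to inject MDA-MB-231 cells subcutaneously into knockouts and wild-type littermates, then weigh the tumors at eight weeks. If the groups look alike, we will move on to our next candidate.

A quick negative could make you discard a receptor that matters. Host integrin α11 loss reduces this line's growth in the mammary fat pad without detectably changing it under the skin. Rag1-null strain differences run the other way, so neither location is a safe default for your gene.

Give each genotype separate flank and fourth fat pad groups, matched for sex, implantation technique and pain relief. Confirm placement, weigh the tumors and test the genotype-by-site interaction. Limit each null to its own location, and judge the candidate only once you have both results.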